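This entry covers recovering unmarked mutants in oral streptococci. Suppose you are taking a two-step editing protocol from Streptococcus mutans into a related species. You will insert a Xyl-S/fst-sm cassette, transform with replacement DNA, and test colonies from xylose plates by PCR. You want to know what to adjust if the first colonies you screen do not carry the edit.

The usual response is to screen more colonies or add more DNA, which assumes that a cassette trusted in S. mutans is still selecting. It may have stopped altogether. XylR(A7S) and XylR(A7T) cassettes are both strong in S. mutans. At spxB, A7S gives essentially no selection in S. gordonii DL1 and only about fiftyfold in S. sanguinis SK36, while A7T gives about a thousandfold in each.

In these three species, use A7T (IFDC4) with 1% (wt/vol) xylose. In any other, compare several variants in the target strain. Sequence the complete cassette after transfer, since it can acquire mutations.

For a new strain or locus, plate dilutions of several independent insertion clones with and without xylose. Run the cassette-free parent and a known working strain beside them. Similar counts on both media show that selection has failed, though they cannot show why.

Resume replacement with a clone that grows normally uninduced and loses roughly a thousandfold or more on xylose. If you have none, rebuild independently, then switch variant or selection method.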